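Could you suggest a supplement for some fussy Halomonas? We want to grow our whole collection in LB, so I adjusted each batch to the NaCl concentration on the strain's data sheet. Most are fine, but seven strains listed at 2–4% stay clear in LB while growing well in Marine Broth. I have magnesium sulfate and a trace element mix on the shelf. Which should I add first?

Results like these often arise when a salt recommendation is carried between media, because Halomonas frequently needs more NaCl in LB than in Marine Broth. Hold off on both supplements. Use 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, which should recover most low-salt failures. Try 20 g NaCl per litre as the fallback. Keep a Marine Broth viability control, allow 14 days from frozen stock, and confirm growth by subculturing. Magnesium might also help, but call it required only if adding it restores growth.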